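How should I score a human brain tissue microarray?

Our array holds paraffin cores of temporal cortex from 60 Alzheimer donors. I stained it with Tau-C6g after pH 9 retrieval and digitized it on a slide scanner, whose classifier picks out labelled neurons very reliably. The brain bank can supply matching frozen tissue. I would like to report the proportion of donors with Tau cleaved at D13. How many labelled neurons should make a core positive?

No count will establish that. Tau-C6g labelling of paraffin Alzheimer tissue can survive preadsorption with cleaved Tau, and the antibody also stains mouse brain that has no epitope for it. Your classifier may be faithfully counting something else.

Request the frozen cortex and do denaturing westerns. For a reference, cut 200 ng of recombinant human Tau with 330 ng of active Caspase-6 (37°C, one and four hours). Also digest 100 µg of brain protein, prepared by heating lysate at 95°C for five minutes, spinning, and acetone-precipitating the supernatant for resuspension in caspase buffer. Verify both digests by loss of Tau12 reactivity with total Tau retained.

Load these alongside 20 µg per donor, intact recombinant Tau and Tau-knockout mouse brain. Score donors positive for a Tau-sized Tau-C6g band that those last two lanes lack.

List everyone else as unresolved, because cleaved brain Tau can escape this antibody even when the reference works. That prevents a true prevalence estimate. Evidence here is sparse, and another staining protocol might succeed, but it must leave epitope-free tissue blank and be blocked by preadsorption.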